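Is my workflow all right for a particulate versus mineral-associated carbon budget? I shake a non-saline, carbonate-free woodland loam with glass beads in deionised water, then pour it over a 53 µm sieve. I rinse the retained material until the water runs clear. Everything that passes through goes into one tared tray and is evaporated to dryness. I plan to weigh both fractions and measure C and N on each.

Go ahead as planned, and rinse until the sieve runs clear. Thorough rinsing carries the silt and clay into the fine fraction, where they belong.

Washing does cause trouble after density separation in sodium iodide or sodium polytungstate. Those liquids saturate the soil with sodium, and organic matter is mobilised when the salt is diluted. Discarding three washes can then throw away about a tenth of the soil's carbon, which is why such pellets are best dried with their salt.

You disperse with beads and deionised water, so there is no sodium loading or reagent residue. You also evaporate everything that passes the sieve, so the little carbon that dissolves stays in the budget and is counted with the fine fraction.

Dry both fractions to constant mass, weigh them and grind them. Calculate each pool as measured concentration × fraction mass / starting dry soil mass. Finally, compare the summed masses, carbon and nitrogen with the bulk soil values, as you would for any fractionation.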